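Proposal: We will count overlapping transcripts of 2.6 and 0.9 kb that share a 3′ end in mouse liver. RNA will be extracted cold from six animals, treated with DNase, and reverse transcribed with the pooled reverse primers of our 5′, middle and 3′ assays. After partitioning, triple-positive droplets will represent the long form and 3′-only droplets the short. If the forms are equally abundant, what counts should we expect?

Review: The classification relies on physical connections surviving an intermediate step. When that step starts copying at several places, connected regions end up on independent products, and the readout describes those products instead of their source.

Your three primers provide three such starts. A long transcript can yield separate 5′, middle and 3′ cDNAs, the last identical in pattern to the short form. Equal abundance could therefore appear as a large excess of short transcripts, accompanied by apparent species that the liver never made.

Please use a single gene-specific primer, just downstream of the most 3′ amplicon, with SuperScript IV and about 500 ng of RNA with an integrity number above 9. Partition the cDNA afterwards, keeping positive droplets below 20%. This can hold regions together across nearly 3 kb.

Neither this nor a one-step reaction is guaranteed to score intact RNA as intact, and experience differs between labs for reasons still unknown. Include a full-length synthetic RNA, and require its Poisson-corrected intact fraction to come close to the electrophoresis value before interpreting the liver counts.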